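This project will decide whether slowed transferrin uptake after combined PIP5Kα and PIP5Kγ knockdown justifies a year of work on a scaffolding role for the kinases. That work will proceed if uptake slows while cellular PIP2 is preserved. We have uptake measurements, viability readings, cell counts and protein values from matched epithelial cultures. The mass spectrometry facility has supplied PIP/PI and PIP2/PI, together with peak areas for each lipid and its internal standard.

The decision requires positive evidence that PIP2 is preserved. A flat PIP2/PI ratio is insufficient because double knockdown can reduce PI in viable cells. Equal proportional losses cancel, while constant PIP appears to accumulate. How widely this occurs is unknown, so our first analysis concerns PI.

1. We will define a meaningful PIP2 loss as 20%. We will divide PI by its internal standard alone and estimate the knockdown-to-control fold change within experiments, using identically seeded cultures. Counts and protein will help distinguish reduced cell number from reduced PI content.

2. We will apply the relationship PIP2 fold change per cell = PIP2/PI fold change × PI fold change per cell. We will retain the ratio for its precision only if the confidence interval for PI excludes shifts that would reverse our decision. A nonsignificant difference will not suffice.

3. Otherwise, we will report each lipid against its standard and an independent input measure, since standards alone correct only for recovery.

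4. We will estimate that measurement's coefficient of variation (CV) from controls. For 80% power, we need approximately 16 × (CV/0.20)² replicates per group, which is 25 at a CV of 0.25. Protein, loading controls and other phospholipids may all be too noisy. If we cannot distinguish preservation from a meaningful loss, we will record PIP2 as undetermined and defer the scaffolding project.

5. In that event, we will measure lipids and uptake after about 30 minutes of pan-PIP5K inhibition. We will titrate in cells into the micromolar range, remain below solubility limits and verify PI again. A second compound will provide confirmation, with the caveat that related inhibitors may share off-target effects. Falling PIP2 and uptake with steady PI would favour a catalytic explanation.

6. Only if knockdown demonstrably preserves PIP2 will we blot remaining isoforms for compensation and advance the scaffolding work.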